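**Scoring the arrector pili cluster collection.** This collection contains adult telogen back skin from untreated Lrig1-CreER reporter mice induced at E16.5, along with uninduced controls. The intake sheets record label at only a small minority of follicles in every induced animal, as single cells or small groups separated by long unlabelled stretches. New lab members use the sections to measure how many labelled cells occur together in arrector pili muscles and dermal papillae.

1. Read the intake sheet before choosing a scoring scheme. Efficient induction extends Lrig1-CreER labelling to many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer, and then requires a measured deep baseline. Here, the observed labelling is sparse in every animal. The usual focus on arrector pili and dermal papilla is appropriate, so proceed with routine scoring.

2. Image the uninduced controls with the same settings as the other slides. When labelled cells are rare, even a little background recombination could contribute noticeably to the count.

3. Confirm telogen from follicle shape. Follicle size and papilla position change through the hair cycle, so a shared stage keeps the samples comparable.

4. Sample follicles at regular intervals from a random starting point, including those with no label. Choosing only bright fields would exaggerate labelling frequency.

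5. Identify each structure before viewing the reporter channel. Use smooth muscle actin staining for the arrector pili, and recognise the papilla as the compact group of cells at the follicle base. This keeps the label from influencing your outlines.

6. Count nuclei within each labelled group, following it through the image stack. Muscle cells are long, and separate profiles can belong to one cell. Record any label elsewhere by location so that the record is complete.

7. Divide the number of labelled muscles by the number examined, and do the same for papillae. Report these frequencies and the cluster sizes for each mouse, because follicles from one animal are not independent replicates.

8. State the observed labelling frequency in the figure legend. Readers need it to judge how likely neighbouring cells are to share a founder.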